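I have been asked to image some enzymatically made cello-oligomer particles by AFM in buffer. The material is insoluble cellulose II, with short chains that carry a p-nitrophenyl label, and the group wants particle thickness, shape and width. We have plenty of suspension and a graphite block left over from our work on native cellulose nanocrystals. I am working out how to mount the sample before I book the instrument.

A quick scan on graphite could have me reporting soft, round particles, because that support gives rounded, poorly tracked features with this material. Their height is close to the sheet thickness, so it would falsely reassure me. I will use freshly cleaved mica, where the material appears as rigid sheets. I will spread 60 µL at about 4 mg/mL over 1 cm², air-dry for 16 hours, rinse, and image isolated sheets in 50 mM sodium acetate, pH 5.0. Dilute, never-dried deposition is untested, so I will report mica-bound, dried and rehydrated dimensions.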